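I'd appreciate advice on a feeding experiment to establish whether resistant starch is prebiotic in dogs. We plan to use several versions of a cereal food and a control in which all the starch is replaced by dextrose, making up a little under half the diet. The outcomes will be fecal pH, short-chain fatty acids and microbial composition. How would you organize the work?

That dextrose level stands out, because it gives dogs diarrhea. You risk comparing sick animals with healthy ones. Among versions of one corn food, quadrupling resistant starch barely changes total short-chain fatty acids or microbiota, though laboratories' findings conflict, so compare several assayed levels yourself.

First give a few dogs the control for up to two weeks, stopping for persistently loose stools or falling intake and weight. If it fails, pregelatinized starch is worth trying, with the same test to see whether it works. Admit only tolerated diets to your trial and its conclusions.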